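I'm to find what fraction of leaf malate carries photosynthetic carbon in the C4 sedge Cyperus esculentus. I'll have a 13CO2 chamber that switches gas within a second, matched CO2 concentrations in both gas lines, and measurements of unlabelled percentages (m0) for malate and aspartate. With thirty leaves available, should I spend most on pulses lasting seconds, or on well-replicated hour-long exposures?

The obvious fear is that switching gas will disturb photosynthesis, but the matched concentrations answer that. What bothers me is how unselective an hour's exposure is. If unrelated material can contribute to a reading, the thing I name it after gets too much credit, and replication merely makes that error precise. I remember this from voltage imaging, where outlining a whole cell collects fluorescence from internal compartments along with the membrane signal, and skews the inferred voltage.

My long exposure would be the generous outline. Grass leaves probably hold malate that labels over minutes without serving photosynthesis, and if the sedge does too, I'd exaggerate its carbon shuttle. An unlabelled control wouldn't reveal that. Still, reports from grasses are inconsistent, so I can't assume a large effect here.

Short pulses get most of the leaves, then, and any plateau counts only as an upper bound. I'll quench five each at 0, 5, 10 and 20 s. Six more, spread out to two minutes, should show whether aspartate m0 falls in one phase towards zero, as it must to be my clock. I'll regress malate m0 on aspartate m0 for the twenty early samples, inspect the residuals, and take 100 minus the intercept as the active percentage, noting that it will run low if active malate turns over more slowly than aspartate. The last four leaves get the full hour, so that I can compare the estimates.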